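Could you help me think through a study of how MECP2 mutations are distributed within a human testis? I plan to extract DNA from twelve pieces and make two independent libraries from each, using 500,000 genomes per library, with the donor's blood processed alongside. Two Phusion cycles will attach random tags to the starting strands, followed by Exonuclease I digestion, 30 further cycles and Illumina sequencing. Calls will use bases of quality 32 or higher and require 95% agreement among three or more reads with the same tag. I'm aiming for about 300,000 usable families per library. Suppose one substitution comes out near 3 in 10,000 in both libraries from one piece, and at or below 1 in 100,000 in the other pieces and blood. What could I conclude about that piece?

Let's start with counts. At 300,000 families, we have about 90 mutant families in each library from that piece, against three or fewer elsewhere. Any artefact must produce a thirtyfold excess at one base, in one piece, twice.

Could the sequencer miscall a whole family? Quality 32 means roughly 6 errors in 10,000, and small families must be unanimous. Three independent matching errors would occur in fewer than one in a billion families. Context-driven errors can be correlated, but the other pieces and blood share that context, so they cannot explain the excess.

Next we follow the chemistry. Extraction and storage can oxidise guanine, giving G to T, while heating deaminates cytosine and methylcytosine, giving C to T. Phusion tends to stall at uracil but copies deaminated methylcytosine as ordinary thymine. Such lesions, like polymerase errors during tagging, survive consensus. However, the other samples cap that routine background at about 1 in 100,000. One badly treated extract would affect both libraries, but it would raise the same substitution class at many positions, which we can check in the existing reads.

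Finally, tagging primers that escape Exonuclease I could retag copies, turning one early error into several families. That would hardly give 90 families at the same base in two independent libraries. Losses on tubes or during cleanup reduce our counts without appreciably favouring a single substitution.

So, provided the site stands out from comparable bases in that extract, we can conclude that the piece contains a real, localised excess of the mutation. Because MECP2 is X-linked, that means about 3 in 10,000 of its X chromosomes. A clone of mutant spermatogonia and their descendants is the likeliest source, although this one cluster does not establish the cell type or distinguish selective growth from a mutation that arose during development.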